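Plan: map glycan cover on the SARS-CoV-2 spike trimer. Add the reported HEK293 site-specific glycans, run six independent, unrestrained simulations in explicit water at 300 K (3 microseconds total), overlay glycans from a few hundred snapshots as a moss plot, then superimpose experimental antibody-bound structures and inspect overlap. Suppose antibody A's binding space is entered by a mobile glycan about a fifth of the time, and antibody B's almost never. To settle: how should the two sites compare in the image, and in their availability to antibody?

At first sight, A should look blocked, with glycan running through the superimposed antibody, while B should look clear.

However, the plot displays mutually exclusive glycan positions together. Out of 300 snapshots, about 60 would put glycan in A's space, enough to look dense even though it is vacant 80% of the time. An antibody can bind during those openings. Simple exclusion would weaken affinity only about 1.25-fold, or roughly 0.1 kcal/mol. We should therefore report per-snapshot clash frequencies beside the image.

The apparent blockage of A is misleading. Both sites are available, A about four-fifths of the time and B almost always.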